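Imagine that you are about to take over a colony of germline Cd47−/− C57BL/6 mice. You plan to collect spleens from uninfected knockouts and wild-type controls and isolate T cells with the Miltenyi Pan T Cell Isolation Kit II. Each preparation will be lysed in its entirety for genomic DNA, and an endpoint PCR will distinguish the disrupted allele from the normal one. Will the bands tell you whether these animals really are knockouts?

Now, there is an experiment in which this preparation would mislead you. Immature NK cells pass through the selection because they don't display what the antibodies recognize, and these knockouts have more of them. Put the cells on anti-CD3/CD28, and NK1.1+ cells divide as well, to a greater extent in the knockout wells. So for a proliferation comparison, you would stain each genotype for CD3, CD4, CD8 and NK1.1 before and after culture, match the T-cell input, and follow division only in T cells lacking NK1.1.

But look at where our cells are going. They go into lysis buffer, and all we ask of them is which alleles the mouse inherited. The mutation is in the germline, so an NK cell carries the same Cd47 alleles as the T cell next to it. You could change their proportions as much as you liked and get the same bands. A purity stain or a sort would buy you nothing.

Extract the DNA, run the PCR with your usual controls, and call the genotypes from the gel.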